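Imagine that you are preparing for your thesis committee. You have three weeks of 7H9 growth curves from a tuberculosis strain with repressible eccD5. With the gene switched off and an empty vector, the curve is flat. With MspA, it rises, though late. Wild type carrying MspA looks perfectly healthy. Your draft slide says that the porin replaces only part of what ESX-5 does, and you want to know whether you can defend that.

Repeat the experiment with neither copper nor zinc added. You may know that MspA can make cells sensitive to copper, but the few micromolar zinc in 7H9 can hold this strain back all by itself. Your healthy wild type cannot reassure you, because the sensitivity belongs to the conditional strain, even with the gene switched on.

So mix the base yourself, leaving out copper, zinc, iron, albumin and Tween, and use 0.5% glycerol and 0.01% tyloxapol. Everything will grow more slowly, so compare within that medium. If you need better growth, iron is tolerated, and you can restore ferric ammonium citrate at 40 mg/L. Keep antibiotics matched.

What should convince your committee? The repressed porin strain should keep pace with unrepressed controls, while the repressed vector strain and cultures without glycerol stay flat. Show also that EccD5 remains depleted and that the lipid PDIM is still there.

We know this for only one strain on glycerol, and the mechanism is unproven, so add each metal back singly at its 7H9 level to check yours.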